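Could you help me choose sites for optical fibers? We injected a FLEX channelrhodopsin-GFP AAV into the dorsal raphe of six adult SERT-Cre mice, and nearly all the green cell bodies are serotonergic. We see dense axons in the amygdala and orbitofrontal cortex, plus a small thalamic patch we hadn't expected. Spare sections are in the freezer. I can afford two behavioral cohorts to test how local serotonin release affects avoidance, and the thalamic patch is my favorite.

Cre-dependent AAVs, FLEX included, can express in neurons lacking Cre, so some green axons may be non-serotonergic despite a convincing injection site. A few such neurons converging on the thalamus could produce your patch. Identify the axons before choosing implants.

1. Stain spare sections from all three targets for GFP, serotonin transporter (SERT) and serotonin, using spectrally distinct secondaries.
2. Collect confocal stacks with a 63×/1.4 objective at one Airy unit. Accept a fiber only if SERT or serotonin follows it through successive planes, since a single overlap may be a crossing.
3. For each region and mouse, divide colabeled GFP length by total GFP length. List GFP-only fibers as unconfirmed, because real serotonin axons sometimes stain faintly.
4. Examine the same regions in injected Cre-negative mice.
5. Implant only over confirmed fields of winding, varicose axons.

Allow for roughly 1–10% stray ascending axons, though that estimate rests mainly on lox-stop-lox vectors and your own ratios are the better guide. If the patch remains unconfirmed, spend your cohorts on targets that pass.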